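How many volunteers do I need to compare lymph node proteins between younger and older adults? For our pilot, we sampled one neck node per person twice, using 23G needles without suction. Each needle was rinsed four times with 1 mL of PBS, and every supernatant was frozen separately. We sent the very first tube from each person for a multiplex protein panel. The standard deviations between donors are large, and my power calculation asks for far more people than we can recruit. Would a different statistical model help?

Your variance estimate comes entirely from first passes. A needle holds only microliters, so rinsing dilutes the specimen about a hundredfold, and uneven recovery can masquerade as differences between people. The second pass tends to give richer, more consistent profiles. Since required sample size scales with variance, check this before changing models.

Assay the first rinse of each second needle alongside an aliquot of the original tube. Do not add later rinses, which dilute the signal, or exclude tubes just for being red.

To assess carryover, fill an identical needle with finger-prick blood from at least some of those donors. Flush with 1 mL of ice-cold PBS, spin at 400 g for five minutes, and freeze the supernatant at −80°C, matching your aspirate handling. With one detection rule, count proteins present in each aspirate but absent from its control.

Compare passes on that count, overall abundance, and correlation between donors, because evidence for the second pass's advantage is thin. Then recalculate using the better pass: each group needs roughly 16 × (SD/difference)² people for 80% power at two-sided 0.05, before allowing for multiple testing.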